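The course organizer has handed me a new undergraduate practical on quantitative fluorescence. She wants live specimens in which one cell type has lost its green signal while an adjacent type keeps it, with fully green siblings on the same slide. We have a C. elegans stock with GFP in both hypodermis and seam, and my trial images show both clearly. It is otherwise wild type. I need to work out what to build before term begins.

The key step is to express a GFP hairpin from dpy-7syn1 directly in our stock. I might have dismissed these worms on the grounds that RNAi travels and would darken both tissues. In fact, a hypodermal hairpin, apparently with this very promoter variant, can remove most hypodermal fluorescence with no visible loss from the seam. I should not borrow a native dpy-7 plasmid, though. Without the two altered GATA sites, that promoter is weakly active in dividing seam cells and might spoil the contrast.

For the insert, I'll amplify a few hundred base pairs of GFP exon free of BpiI and Esp3I sites. The vector needs an entry site for each enzyme, with non-palindromic overhangs, so one Golden Gate reaction places the product both ways round. The finished construct should read promoter, outron, sense arm, intron spacer, antisense arm and p10 3′UTR.

I'll inject it with a red co-marker. Offspring that lose the array will provide the comparison siblings.

At the microscope, I'll choose one exposure per tissue on those siblings and reuse it for carriers. Students who lengthen it to hunt for faint hypodermal nuclei could saturate the seam and conceal any change. Each tissue in each worm gets scored as absent, reduced or unchanged. I should prepare spare animals, because perhaps only half the carriers will lose the target signal entirely.

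Before writing the handout, I'll do that scoring myself at the stage the class will use. Seam sparing rests on limited visual evidence, so careful measurement might reveal a modest drop. Results elsewhere are also mixed, with neuronal hairpins able to reach the seam. Any change of promoter, array dose or stage means checking again.

Only if the seam dims will I cross in sid-1. A seam that brightens again would point to RNA transport, and one that stays dim would suggest promoter leakage.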